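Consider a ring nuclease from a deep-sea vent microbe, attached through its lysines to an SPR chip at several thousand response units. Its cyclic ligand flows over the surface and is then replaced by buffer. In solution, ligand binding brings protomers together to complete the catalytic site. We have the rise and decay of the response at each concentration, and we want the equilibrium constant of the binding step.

The usual calculation divides the decay constant by kon, which wrongly assumes that all ligand leaves intact. Let B be the occupied sites, L the ligand concentration and f the fraction of bound ligand in active oligomers. If products leave quickly, then approximately

dB/dt = kon × L × (Bmax − B) − (koff + f × kcat) × B.

This has the ordinary 1:1 form, so a good fit gives no warning. Setting it to zero gives half occupancy at

KD,app = KD × (1 + f × kcat/koff).

When koff is small, slow cleavage can inflate KD by more than an order of magnitude, and stacking need not offset this.

The unwanted term vanishes when either f or kcat does. To reduce f, separate the protomers by preparing about six surfaces from twofold protein dilutions. To remove kcat, also run a verified non-cleavable analogue on each. Plot KD against loading, take the native low-density plateau, and confirm that the analogue gives a matching flat line.

That check matters because the model has limited experimental support. Dilution cannot reduce f for active monomers or permanent dimers.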